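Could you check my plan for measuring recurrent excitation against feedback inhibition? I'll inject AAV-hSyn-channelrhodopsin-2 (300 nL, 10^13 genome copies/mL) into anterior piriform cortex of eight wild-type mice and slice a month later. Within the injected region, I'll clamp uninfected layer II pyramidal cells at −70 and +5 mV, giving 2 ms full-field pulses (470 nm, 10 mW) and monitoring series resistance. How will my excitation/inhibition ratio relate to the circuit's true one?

The ratio requires light to fire only principal cells, with interneurons then recruited through synapses. However, hSyn drives expression in both classes, and roughly 3 × 10^9 genome copies should transduce many interneurons within the injected region. Choosing an uninfected pyramidal cell avoids its own photocurrent but does nothing about its infected inhibitory inputs.

Spread over roughly a square millimetre, 10 mW gives about 10 mW/mm², several times the irradiance usually needed to activate channelrhodopsin-2 substantially. A 2 ms pulse should therefore fire many expressing interneurons and their axons directly.

Interneurons make up only about a tenth of the neurons, but they contact nearby pyramidal cells with probabilities of tens of percent, against around 1% or less for recurrent excitation. As a rough illustration, 5,000 activated principal cells at 0.5% connectivity and 0.4 nS each supply 10 nS. Just 100 directly activated interneurons at 20% connectivity and 1 nS each supply 20 nS. Direct inhibition can thus rival or exceed the signals of interest.

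It also arrives first, within roughly 2–3 ms, whereas feedback needs another synapse and spike, adding a few milliseconds. The two overlap at +5 mV, and directly fired interneurons may be refractory when recurrent excitation reaches them. Series resistance monitoring reveals none of this.

The measured excitation/inhibition ratio will most likely be too low, possibly severalfold, because the denominator includes direct GABA release, including from interneurons that normally serve feedforward inhibition. Expression should be restricted to excitatory cells, for example with Cre-dependent channelrhodopsin in Emx1-Cre mice. NBQX plus APV should then abolish the outward current at +5 mV, whereas a substantial component will probably survive with hSyn. Subtracting that component would not reliably recover the true ratio, since direct firing has already altered interneuron recruitment.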